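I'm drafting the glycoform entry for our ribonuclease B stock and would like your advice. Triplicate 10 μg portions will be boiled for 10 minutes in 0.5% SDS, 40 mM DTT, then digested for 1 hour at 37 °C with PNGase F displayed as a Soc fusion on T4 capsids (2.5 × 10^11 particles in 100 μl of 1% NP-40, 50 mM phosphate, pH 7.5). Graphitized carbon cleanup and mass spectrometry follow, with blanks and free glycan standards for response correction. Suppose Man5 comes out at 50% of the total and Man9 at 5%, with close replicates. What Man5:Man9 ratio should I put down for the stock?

The released glycans will represent your stock provided that digestion is essentially complete, or at least even across glycoforms. The main thing to consider is whether mounting PNGase F on a capsid could favour compact Man5 over bulkier Man9, since close replicates and free glycan standards would not reveal selective release.

To turn a true 5:1 into 10:1, Man9 would have to be released only half as completely as Man5. That needs both substantial selectivity and an unfinished reaction. Soc sits on the outside of the capsid, and boiling in SDS and DTT leaves ribonuclease B as a small, flexible chain, while the NP-40 protects the enzyme from the SDS. All the glycoforms occupy the same site, Asn34, and share the core that the enzyme recognises. The four extra mannoses lie on the outer arms, so they should make little difference to access.

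Nor is enzyme likely to be limiting. Ten micrograms is roughly 0.7 nmol of substrate, and your particles would carry roughly 40 pmol of enzyme at just 100 copies each, out of about 870 Soc sites. Completion would take only about twenty turnovers per enzyme in an hour, leaving ample room for reduced activity and erasing modest rate differences. Unequal ionisation is a more realistic source of bias, but your standards correct for it, and taking them through the carbon cleanup covers recovery too.

I would put down Man5:Man9 as about 10:1 on a molar basis, from response-corrected abundances of 50% and 5% of the released N-glycans.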